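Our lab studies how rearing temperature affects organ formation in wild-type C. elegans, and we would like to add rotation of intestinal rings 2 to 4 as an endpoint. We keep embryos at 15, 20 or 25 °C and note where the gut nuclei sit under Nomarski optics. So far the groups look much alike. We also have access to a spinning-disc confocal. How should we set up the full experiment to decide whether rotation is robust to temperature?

Base the endpoint on where the cells meet. Nuclei can take up dorsal and ventral positions without the ring turning, enough to make netrin mutants seem mildly affected when nearly all are defective. Whether temperature produces the same mismatch is unknown, so your similar-looking groups settle little. You can check by recording both readouts in the same embryos.

First, obtain a strain with differently coloured intestinal and ubiquitous membrane markers. Establish an imaging window at each temperature, after rotation but before the embryo moves too much. The usual guide is 395–440 minutes, with onset around 340, but temperature changes developmental speed. Match stages, or delay will resemble failure.

Next, acquire stacks and make a transverse view of every ring, counting between int1, which has four cells, and int5, which contacts the germ cells. If the second ring contains three or four cells, record failed intercalation separately. Finding two does not itself show rotation.

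Now make the decisive measurement. Mark the ventral neurons and the strip of hypodermis between the dorsal muscle quadrants, and trace both contacts between the paired gut cells. Contacts remaining near these midline marks mean no rotation. Accept rotation only if both have shifted the same way around the circumference, leaving one cell approximately dorsal and one ventral. Reject a lone displaced edge or interlocking dorsal edges.

For direction, begin filming before onset and take stacks roughly eight minutes apart. The right cell should reach beneath the left dorsal muscles, clockwise as seen from the front. Tally reversals separately.

Finally, compare each ring with stage-matched 20 °C controls, some of which will be incomplete. Include unc-6 embryos to verify that you detect almost total int3 and int4 failure. A kinked anterior lumen near hatching adds supporting evidence. Keep these rules away from the posterior rings, which turn later and, in int7 at least, counterclockwise.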